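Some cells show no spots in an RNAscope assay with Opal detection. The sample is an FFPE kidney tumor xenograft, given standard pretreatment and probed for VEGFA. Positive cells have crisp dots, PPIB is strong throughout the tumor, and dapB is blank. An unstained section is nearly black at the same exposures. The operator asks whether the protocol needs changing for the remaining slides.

Keep the standard protocol and score the empty cells as having no detectable VEGFA. Spots can be hidden when tissue is strongly autofluorescent. Such tissue needs an alkaline peroxide photobleach after AMP3 and before the first HRP reagent, because bleaching before hybridization impairs staining and bleaching after detection endangers the dyes. Here, however, the unstained section is dark and the dots are crisp, so there is no glow to remove. The controls also show that the assay is working. Stain the remaining slides without a bleach.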